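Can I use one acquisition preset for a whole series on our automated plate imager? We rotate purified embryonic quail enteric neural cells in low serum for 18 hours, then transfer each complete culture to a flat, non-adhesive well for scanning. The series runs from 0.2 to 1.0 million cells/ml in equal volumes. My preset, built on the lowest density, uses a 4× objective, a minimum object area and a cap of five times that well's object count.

You can, but rebuild it around the densest well. Your settings assume that five times the cells means five times as many objects of the same size. Once density passes about 0.5 million cells/ml, these aggregates tend to come out smaller. That happens during rotation, so it applies whichever instrument reads them.

Raise or remove the cap first. With little division, and comparable packing and incorporation, the count multiplier is 5 × mean(sparse diameter³)/mean(dense diameter³). A hypothetical 25% reduction in diameter makes that about twelve.

Next, scan a trial dense well at 20×, using phase contrast if available. Lower the area threshold until the small aggregates you can see are detected, and assign loose or tiny clusters to a separate class. Otherwise the software could trim away the small objects and report a falsely steady size. Lock those rules, tile entire wells, and make sure the sparsest condition supplies at least 50 aggregates.

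Neither the turning point nor the amount of shrinkage is firmly established, so test both extremes on independent sorts before saving the preset.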